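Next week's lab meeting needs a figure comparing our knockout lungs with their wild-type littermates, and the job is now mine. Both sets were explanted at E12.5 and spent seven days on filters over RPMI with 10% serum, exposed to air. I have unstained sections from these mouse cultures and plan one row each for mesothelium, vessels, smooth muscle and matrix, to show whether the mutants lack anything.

The mesothelium row could invent a phenotype. By this stage, even wild-type explants may show no faithful WT1 or ALDH1A2 border anywhere, so its absence in mutants proves nothing alone. KDR is similarly untrustworthy. EMCN, ACTA2, TAGLN and POSTN should still resemble embryonic staining and can supply the other rows. This isn't firmly established, so independent wild-type cultures get stained first, together with freshly fixed E14.5 lung. Only markers that work consistently in both earn a row. If the mesothelial pair fails, my legend will say "mesothelium not assessable".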